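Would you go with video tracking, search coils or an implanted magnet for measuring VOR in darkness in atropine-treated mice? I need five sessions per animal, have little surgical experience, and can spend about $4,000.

I'd use the implanted magnet. Atropine dilates the pupil and blocks the pilocarpine or physostigmine effect that video tracking usually relies on in darkness, whereas a magnetic signal doesn't depend on the pupil. The implant should last through five sessions, and the magnets, sensors and electronics should fit your budget if you already have a turntable.

Follow Payne and Raymond's 2017 eLife method, with a tiny coated magnet beneath the conjunctiva and a sensor cemented above it alongside the headpost. Get someone experienced to teach you, practise on several cadavers with nonmagnetic instruments, and allow a week's recovery and a few spare animals. Calibrate against inexpensive infrared cameras before dosing, ideally each session, leaving several days for the atropine to wear off. Also rotate the sensor on the table without a mouse, because the motor and the Earth's field can produce a signal at your stimulus frequency.

Video is better if you can't get surgical help and a pilot at your actual dose shows the whole pupil stays visible throughout the movement. For that pilot, add brimonidine 0.2 percent/timolol 0.5 percent drops (Combigan) to pilocarpine to weaken the adrenergic dilator, though this may not be enough against atropine. If it works, use both in every session, including controls, and watch for sedation, which lowers gain. You'd then need to calibrate at that pupil size. I'd skip search coils, since the surgery is harder, the leads break or restrict the eye, and a commercial system will probably exceed $4,000.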